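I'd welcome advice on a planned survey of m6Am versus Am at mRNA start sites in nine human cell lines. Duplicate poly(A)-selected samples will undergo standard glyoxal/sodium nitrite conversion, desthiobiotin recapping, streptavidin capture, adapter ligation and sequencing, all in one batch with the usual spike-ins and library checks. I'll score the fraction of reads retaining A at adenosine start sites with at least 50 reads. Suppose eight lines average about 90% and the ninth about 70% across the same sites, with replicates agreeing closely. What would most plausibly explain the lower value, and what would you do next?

Nitrite deaminates Am so that it reads as G, while m6Am resists and still reads as A. Your ninth line therefore has about three times the converted fraction, 30% against 10%.

Folding could protect some Am and inflate apparent methylation. To explain this gap, though, a true 70% would have to read as 90% in eight lines, meaning that two-thirds of their Am escaped conversion while the ninth line's did not. Glyoxal and the denaturing treatment disrupt pairing, and you are comparing the same sites in purified RNA processed together. That degree of selective protection is implausible if the conversion checks pass.

Uncapped fragments carrying ordinary A could lower the value instead, but they would need to supply over a fifth of the reads at those start sites in both replicates. Cap-dependent capture and normal library checks make that unlikely.

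The best explanation is truly lower m6Am, most plausibly from reduced abundance or activity of PCIF1, the enzyme that methylates cap-adjacent Am. Increased FTO demethylation is a second candidate, although its effect on mRNA caps is usually modest unless it is abundant in the cytoplasm.

I would next compare PCIF1 and FTO protein across the lines, check the ninth line's PCIF1 sequence, and confirm the difference by mass spectrometry of cap nucleotides. Then express wild-type or catalytically inactive PCIF1 in that line. A rise towards 90% with only the active enzyme would show that PCIF1 is limiting. If that fails, test FTO depletion.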